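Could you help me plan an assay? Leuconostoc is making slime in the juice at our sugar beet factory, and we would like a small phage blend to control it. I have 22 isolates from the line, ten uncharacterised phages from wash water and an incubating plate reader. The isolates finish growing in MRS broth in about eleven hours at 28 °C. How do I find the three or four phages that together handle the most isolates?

Book the reader for a full 24 hours per plate, and use all of that time in the score. Standard virulence calculations end when untreated bacteria reach stationary phase, around hour eleven for you. Certain phages collapse a culture only later, so you could discard the best member of your blend as inactive. This behaviour is documented in very few phages, on another host, but you cannot yet rule it out in yours.

1. Dispense 200 µL of exponentially growing cells at OD600 0.1 and add roughly one phage per ten cells. Include replicate untreated wells of each isolate.
2. Take readings at 15-minute intervals, and keep going after the controls flatten.
3. For each pairing, divide the 0–24 hour area under the treated curve by that of the same isolate untreated. Mark ratios below 0.8 as hits, once you have seen that untreated replicates vary by less than that margin.
4. Note when the ratio of accumulated areas first goes below 0.8. This tells you how quickly each phage works, which may matter on the line, without letting speed decide its host range.
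5. Repeat the calculation with the plateau as the endpoint, and look at any verdict that flips. A curve that follows the control and then sinks shows late lysis, whereas one that dips and recovers shows regrowth. If treated wells are still losing ground at the final reading, try a longer run.
6. Plate dilutions of the hits, ideally after purification, because lysates can carry bacteriocins. Before rejecting a phage that gives no plaques, soften the overlay to 0.3% agar.
7. Sequence promising phages early and drop temperate ones. Then pick those that fill each other's gaps, including the slow ones.

Finally, test the blend in juice, since these scores describe behaviour in broth.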